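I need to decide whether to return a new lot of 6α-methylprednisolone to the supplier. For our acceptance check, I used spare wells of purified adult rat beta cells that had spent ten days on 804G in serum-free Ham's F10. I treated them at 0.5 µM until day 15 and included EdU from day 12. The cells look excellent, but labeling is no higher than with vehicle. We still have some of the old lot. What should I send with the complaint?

Hold the complaint, because a good lot could have failed that check. Such cultures can become unresponsive to glucocorticoids by day 6, however healthy they look, and yours were first dosed on day 10.

Seed fresh cells and begin the new lot, old lot and vehicle side by side on day 1, certainly by day 3. Keep your concentration and refeed with compound every three days. You can still label on days 12–15, since cells keep entering the cycle under ongoing treatment. Suspect the new material if it fails while the old lot works.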